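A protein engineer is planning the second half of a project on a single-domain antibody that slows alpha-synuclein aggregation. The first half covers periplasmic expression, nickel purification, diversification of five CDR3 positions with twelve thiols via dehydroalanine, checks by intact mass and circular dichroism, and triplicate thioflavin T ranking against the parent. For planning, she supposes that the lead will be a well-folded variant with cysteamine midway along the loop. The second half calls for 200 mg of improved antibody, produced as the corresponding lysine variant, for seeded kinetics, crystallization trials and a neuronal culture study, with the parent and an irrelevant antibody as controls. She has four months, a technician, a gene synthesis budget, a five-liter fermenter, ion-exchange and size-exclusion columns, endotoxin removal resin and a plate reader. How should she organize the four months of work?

Producing 200 mg is plausible with a five-liter fermenter, although periplasmic yields may require several runs. The columns and resin address aggregates and endotoxin, and the planned antibody controls cover nonspecific effects. The less secure step is treating the lysine variant as the molecule that won the screen.

Cysteamine added to dehydroalanine gives a lysine analogue with sulfur replacing one methylene. The resulting changes in geometry and amine basicity are modest, and both side chains should be mostly charged at neutral pH, so these alone would probably be tolerated. However, the analogy also requires the same backbone configuration. Forming dehydroalanine erases the stereocenter, and thiol addition can restore it in either the L or the D form. The screened lead is therefore likely to be a mixture, whereas the ribosome will install only L-lysine.

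In the middle of CDR3, a D residue could favor a different turn and be the source of the improvement. Intact mass cannot distinguish the epimers, circular dichroism mainly reports the framework, and triplicate thioflavin T assays simply retest the same mixture. The L form may well be active, but nothing collected so far would show that, leaving a real risk of manufacturing an antibody no better than its parent.

She should spend the first three to four weeks obtaining the lysine gene, purifying a shake-flask batch, and comparing its monomer fraction with the chemical lead and parent across a concentration series in the original assay. Meanwhile, the technician can prepare controls and alpha-synuclein. If the advantage survives, month two goes to fermentation and purification, and the last two months to kinetics, crystallization and neurons in parallel. If it disappears, she should use the fermenter for the cysteine precursor instead and make the cysteamine product chemically, scaling the studies to its yield and describing it as a probable epimer mixture.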